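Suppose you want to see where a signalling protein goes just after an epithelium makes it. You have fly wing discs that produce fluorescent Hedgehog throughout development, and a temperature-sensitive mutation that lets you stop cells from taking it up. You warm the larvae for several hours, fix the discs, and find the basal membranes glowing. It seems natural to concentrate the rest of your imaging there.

Before you do, ask how old that protein is. The tissue had a gradient long before you warmed it. The glow might be earlier protein that has shifted position, or a consequence of the larger total dose.

To see new protein, make production begin when uptake ends. Hold expression off with Gal80ts at 18°C, then move to 32°C, which also disables shibire-ts Dynamin. Give the producing cells a marker and wild-type Dynamin. Now take sections every half micrometre through the whole tissue, lumen included, and look at them from the side.

Over the next 8 to 24 hours, you should see separate dots, favouring the apical region although some lie basolaterally. The basal glow is missing. The block is the same, yet changing the expression history has changed the picture, and a microscope focused at the base would overlook much of it.

That apical preference is a qualitative observation from limited material, so put constitutive, uninduced and unblocked discs beside yours and compare. And remember that seeing where a protein collects does not tell you its path.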